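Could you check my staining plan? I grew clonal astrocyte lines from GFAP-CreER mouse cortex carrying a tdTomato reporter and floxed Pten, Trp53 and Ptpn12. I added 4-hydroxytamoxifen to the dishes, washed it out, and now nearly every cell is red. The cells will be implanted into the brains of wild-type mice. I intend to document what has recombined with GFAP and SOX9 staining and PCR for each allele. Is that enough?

Staining only for expected lineages is the usual approach, and its weakness is that it misses unexpected ones. In a tamoxifen-treated GFAP-CreER mouse, rare skin endothelial cells can recombine and, with your three deletions, produce angiosarcoma. Such animals need a deliberate search of CD31-stained vessels.

However, you induced cloned astrocytes in a dish, and your hosts carry neither Cre nor floxed alleles. Their skin endothelium cannot undergo these deletions. Go ahead with GFAP and SOX9 staining, confirm all three recombined alleles by PCR, and implant as planned.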